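A biochemist would naturally assume that if one protein pulls down another, the reverse experiment must work. In membrane complexes it often fails, possibly because tags are hidden or subunits separate. Insisting on both directions therefore throws out true members of the complex.

A maize geneticist might likewise expect a fertility-restoring mutation in every fertile descendant. Yet new mutations elsewhere can also restore pollen, so demanding perfect agreement can eliminate the correct gene. Each rule requires something that a true case need not show.

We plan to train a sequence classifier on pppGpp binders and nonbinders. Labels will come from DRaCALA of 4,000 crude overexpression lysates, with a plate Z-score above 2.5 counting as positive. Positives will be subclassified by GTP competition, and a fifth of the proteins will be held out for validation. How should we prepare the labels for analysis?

One compulsory criterion assigns every label, so its mistakes will cluster in whichever class meets it poorly.

| Case | Requirement | What is lost |
|---|---|---|
| Complex | Reciprocal capture | One-way partners |
| Maize | Perfect agreement | A gene with exceptions |
| Lysates | High Z without competitor | Modest selective binders |

Background and spread from GTP-binding proteins probably cause the last loss. The classifier could learn that selective receptors are nonbinders, and the held-out labels would share the error.

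Tolerating exceptions, as in maize, is not enough to supply the missing measurement. Before labeling, screen all 4,000 lysates both without competitor and with 100 µM unlabeled GTP, which can expose additional binders. Compute Z within each plate and condition. As with pull-down directions, accept either result above 2.5, because requiring both would discard each pass's unique finds. Verify candidates as purified proteins before training.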